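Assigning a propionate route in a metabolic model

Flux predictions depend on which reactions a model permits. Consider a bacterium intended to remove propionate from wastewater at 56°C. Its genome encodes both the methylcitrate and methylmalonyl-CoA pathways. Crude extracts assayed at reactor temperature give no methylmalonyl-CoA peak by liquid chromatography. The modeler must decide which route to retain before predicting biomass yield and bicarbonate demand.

Deleting the carboxylase on this evidence could distort every later prediction. Its thioester product may be hydrolyzed too quickly in hot extract to accumulate, and the liberated methylmalonate escapes UV detection. The first task is therefore to test for that acid.

1. Repeat the incubation at 56°C with 1 mM propionyl-CoA and 40 mM ¹³C-labeled bicarbonate. Include separate blanks without ATP and without propionyl-CoA.
2. Stop samples at 0, 5 and 10 minutes, avoiding hot acid, and evaporate under nitrogen.
3. Treat with equal parts MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C.
4. Resolve methylmalonate from succinate by GC-MS against standards. Correct m/z 290 for natural abundance, which contributes about 24% of the m/z 289 signal.

Increasing label, absent from the blanks, justifies retaining the reaction. It cannot set a flux limit without calibrated recovery and accounting for other products.

Next establish what living cells use by growing them with 10% uniformly ¹³C-labeled propionate. Abundant M+3 in protein-derived alanine favors methylcitrate, whereas mainly M+1 and M+2 fits carboxylation with extensive citric acid cycling. Confirm the assignment with proteomics, because encoded enzymes may go unused.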